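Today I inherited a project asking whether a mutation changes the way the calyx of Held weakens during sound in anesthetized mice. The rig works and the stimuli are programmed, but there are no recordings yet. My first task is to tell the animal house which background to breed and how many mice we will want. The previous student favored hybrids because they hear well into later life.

I should choose by spontaneous firing, which points to C57BL/6J at 30–60 days, with hearing verified. Hybrids of 129S2 and C57BL/6J fire about twice as fast at rest and scarcely depress further, probably because they start out depressed. That could conceal our phenotype. I will log each cell's resting rate and compare evoked-to-baseline strength between genotypes separately below and above 20 Hz. The slower cells matter most, so I need enough mice for only a third to qualify. Evidence for the strain difference is modest, so I will confirm depression in early controls.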